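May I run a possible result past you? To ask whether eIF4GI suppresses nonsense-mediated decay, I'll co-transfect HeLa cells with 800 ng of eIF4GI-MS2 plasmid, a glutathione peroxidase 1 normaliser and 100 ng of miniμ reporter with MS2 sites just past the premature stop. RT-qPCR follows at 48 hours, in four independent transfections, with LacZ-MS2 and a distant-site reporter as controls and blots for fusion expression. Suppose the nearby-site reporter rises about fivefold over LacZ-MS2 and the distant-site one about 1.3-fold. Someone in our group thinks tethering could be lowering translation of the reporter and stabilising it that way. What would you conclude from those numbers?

The telling detail is that your distant-site reporter recruits the same fusion and barely responds. Nonsense-mediated decay needs translation, so your colleague is right that repressing translation could stabilise the message. But if bound eIF4GI-MS2 were repressing the transcript, or its overexpression were depressing translation generally, both reporters should be protected. You have fivefold against 1.3-fold, nearly a fourfold difference with position.

Could repression itself depend on position? The nearby sites lie past the stop codon, so they don't obstruct scanning or elongation through the reading frame. A factor there is well placed to influence termination, but has no obvious advantage in blocking initiation back at the cap. Also, eIF4GI is an initiation scaffold, and tethering it would more likely help translation than hinder it. The shared normaliser and LacZ-MS2 control cover transfection differences and the effect of simply parking a large protein on the RNA.

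Provided the difference holds across your four transfections, the blots show comparable fusion expression and both reporters start out similarly sensitive to decay, I would conclude that eIF4GI suppresses nonsense-mediated decay when tethered close to the premature stop. Reduced translation is a poor explanation for that pattern. The 1.3-fold change could be weak protection at a distance or ordinary qPCR variation, and the strong local effect fits eIF4GI making termination at the premature stop behave more like normal termination.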